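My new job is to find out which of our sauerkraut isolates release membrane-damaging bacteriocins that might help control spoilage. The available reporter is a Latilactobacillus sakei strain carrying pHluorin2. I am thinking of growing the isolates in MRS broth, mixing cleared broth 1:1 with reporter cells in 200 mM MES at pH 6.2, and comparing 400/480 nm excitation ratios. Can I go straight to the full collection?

These broths will be loaded with lactic acid. In Listeria innocua, acidic supernatant from one nisin-producing Lactococcus lactis strain can abolish both pHluorin2 peaks in this very buffer, leaving an unreliable ratio. I don't know whether my reporter behaves that way, so I should check before using raw broth.

I'll split my most acidic known producer and non-producer samples, take one half of each to pH 6.2 with 1 M NaOH, and give the other half the same volume of water. After 30 minutes with the reporter, beside medium and permeabilized controls, I'll scan excitation and measure well pH.

Failed controls or flat spectra in the adjusted halves would mean the assay needs fixing. If the raw halves retain both peaks and agree with their partners in ratio and pH, the buffer copes up to that acid load.

Short of that, I'll neutralize the whole collection and read 520 nm emission at 400, 440 and 480 nm excitation. Ratios will count only where the 440 nm value is under the mean of its neighbors, and I'll rerun the rest at pH 6.2.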